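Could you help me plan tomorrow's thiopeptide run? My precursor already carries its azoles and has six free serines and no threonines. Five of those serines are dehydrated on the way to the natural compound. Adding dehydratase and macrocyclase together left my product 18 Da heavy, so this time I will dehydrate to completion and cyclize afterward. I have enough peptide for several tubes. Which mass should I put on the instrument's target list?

Put native minus 18.011 Da first, and include native and plus 18.011 Da. Your skipped serine was probably just slower than ring closure. Without macrocyclase, both it and the normally spared serine have time to react, so expect six dehydrations. Before cyclizing, check whether the azole-bearing peptide has lost about 108 Da, against 90 Da for the native pattern.

For the natural compound, also start a tube with unmodified precursor and every enzyme together. I am extrapolating from lactazole, and pathways differ, so compare that tube with both staged versions.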